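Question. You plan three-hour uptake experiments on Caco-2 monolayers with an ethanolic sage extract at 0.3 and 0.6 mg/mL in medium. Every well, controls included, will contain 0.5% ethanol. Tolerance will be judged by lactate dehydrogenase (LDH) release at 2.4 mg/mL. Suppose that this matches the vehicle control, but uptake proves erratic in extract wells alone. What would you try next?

Model answer. Ethanol is the obvious suspect, but the well-behaved controls contain just as much. More telling is that a poorly soluble material is being judged only at high concentration. Such materials can do less as more is added. Some flavonols stop staphylococci at modest doses yet permit growth at higher ones, possibly through clumping. Here the working doses may be damaging membranes, and so distorting uptake, while the tested dose looks innocent.

Ethanolic extracts can cause leakage four to eight times below an apparently harmless dose, probably because harmful constituents precipitate at the top. I would measure LDH across twofold dilutions from 2.4 to about 0.04 mg/mL, with vehicle and full-lysis controls, and compare absorbance before and after spinning cell-free mixtures to detect precipitation. I would repeat uptake only at doses below the first to exceed 10% release.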